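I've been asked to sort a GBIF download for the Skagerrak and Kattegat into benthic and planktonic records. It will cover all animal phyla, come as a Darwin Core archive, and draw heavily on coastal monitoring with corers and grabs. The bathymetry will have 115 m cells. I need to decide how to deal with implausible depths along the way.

What strikes me is that the value defining one of my categories is also the value beyond which a record looks impossible. With no margin between "correct" and "impossible", ordinary imprecision can turn one into the other.

A core comes from the seabed, so a slightly shallow pixel would condemn it and every species in it. That is probably part of why deleting below-pixel records can lose about half of those with depths, mostly over the shelf. I might be left with a set that is only 5% benthic and mistake that for the original balance. Other people's experience varies, so I'll run a random sample before quoting any loss.

My first check will exclude records deeper than 500 m that plot on the shallow side of that contour, perhaps only 0.3%. My second will use d, sampling depth minus seafloor depth, both positive downward, and a tolerance t from reported depth accuracy. Below −t is planktonic, within ±t is benthic, and above t gets flagged and stored outside the split. I'll vary t, see where known bottom dwellers land, and give each check its own line in the report.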